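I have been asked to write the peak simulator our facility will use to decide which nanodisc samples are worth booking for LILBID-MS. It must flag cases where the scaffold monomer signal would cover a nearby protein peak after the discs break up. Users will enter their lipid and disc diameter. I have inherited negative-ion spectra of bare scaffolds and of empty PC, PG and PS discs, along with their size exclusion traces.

The overlap warning depends on peak width, so I first need a sensible lipid count. My instinct is to add a stickiness factor for anionic or hydrogen-bonding headgroups. That would be wrong, because they bring no extra retention, and my program would reject DMPG samples that are among the most promising.

I will index the defaults by chains, then headgroup. For 12 nm discs, dioleoyl PC, PG and PS share one value of around twenty. DMPC and DPPC stay near it, while DMPG gets slightly more than half. For dimyristoyl lipids in 8 nm discs, I will take off a handful more.

The predicted full width at half maximum, in mass units, is then bare width + N × lipid mass. I cannot use that N to position the peak, because it describes spread. Positions must come from measured centroid shifts.

These defaults rest on thin evidence, so I will recalibrate them from our files, using only homogeneous discs measured at the same disrupting laser energy. Lipids we have never measured will be marked as uncertain, as will proteins with specific lipid sites.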